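Thioflavin T glows when it settles into grooves on amyloid fibrils. Grow those fibrils with an amphipol polymer, and it scarcely brightens, although microscopy shows fibrils everywhere. The polymer may be coating the grooves, and you could wrongly announce an inhibitor.

Or take antibody fragments that turn up only on single subunits of HIV's envelope protein. You might say that they smash the three-part assembly. More probably, their site is tucked away while it is closed. Each time, a likely failure of access gets mistaken for a change in the target.

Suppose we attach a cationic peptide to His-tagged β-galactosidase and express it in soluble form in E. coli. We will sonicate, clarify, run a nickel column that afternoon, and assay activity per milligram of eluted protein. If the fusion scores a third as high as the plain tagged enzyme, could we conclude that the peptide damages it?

Notice that our sample is chosen by binding, and a target that hides its binding site is underrepresented. The tag is our groove, and nickel is our dye. Cationic fusions often miss the column, possibly because the tag is masked, while contaminants still bind. Our milligram could be mostly host protein, making a healthy enzyme look crippled.

So we need a cleaner capture before we judge. Split the lysate before clarification and bring one portion to 0.2% sarkosyl. Mix it for 15–18 hours at room temperature, then purify with 0.2% sarkosyl in the elution buffer. This can greatly raise purity and leave the enzyme folded. Blot the flow-throughs to compare losses, treat the plain enzyme likewise, dialyse, and compare activity per mole of actual target.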